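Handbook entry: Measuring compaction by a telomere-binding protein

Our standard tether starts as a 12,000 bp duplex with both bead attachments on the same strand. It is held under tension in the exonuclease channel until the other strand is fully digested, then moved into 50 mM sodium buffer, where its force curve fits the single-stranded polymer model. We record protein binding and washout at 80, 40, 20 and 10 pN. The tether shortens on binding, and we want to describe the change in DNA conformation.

Shortening can mimic compaction when a melted duplex retains a slack complement that protein couples to the loaded strand. Here the complement has been digested, so nothing can share the load. Interpret the shortening directly as a change in the single strand.

1. Subtract the protein-bound extension from the bare extension at each force, and divide by 12,000. This gives shortening per nucleotide, with each tether serving as its own reference.

2. Fit washout for koff and binding at concentration c for kobs. Calculate kon = (kobs − koff)/c and occupancy as c/(c + koff/kon), because a small signal may simply mean sparse binding.

3. Plot shortening against force. Tension suppresses compaction, so the 80 pN value alone may understate what the protein does.

4. Equilibrate with protein at high force, release rapidly, and fit the extensible freely jointed chain. Rapid release keeps occupancy nearly constant, allowing the fit to separate contour length from persistence length.

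5. Allow for secondary structure below about 10 pN, because protein that disrupts it lengthens the tether.

6. Report compaction with its force, buffer and occupancy, since it depends on all three.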